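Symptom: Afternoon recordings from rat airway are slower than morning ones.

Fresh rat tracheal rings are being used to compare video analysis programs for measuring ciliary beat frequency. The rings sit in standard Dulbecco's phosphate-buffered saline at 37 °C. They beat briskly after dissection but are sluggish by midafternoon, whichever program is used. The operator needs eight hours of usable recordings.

Suspect missing glucose, which calcium, magnesium and buffer cannot replace. Dissect and hold rings at 37.5 °C in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. This alone sustains frequency in mouse trachea for twelve hours. Expect a rise of roughly a third rather than a flat baseline, and compare programs on identical or time-matched recordings. The mouse evidence is limited and the recipe is unvalidated in rats, so first run it for eight hours beside L-15 with 10% fetal bovine serum, checking frequency, bead flow, viability and pH.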